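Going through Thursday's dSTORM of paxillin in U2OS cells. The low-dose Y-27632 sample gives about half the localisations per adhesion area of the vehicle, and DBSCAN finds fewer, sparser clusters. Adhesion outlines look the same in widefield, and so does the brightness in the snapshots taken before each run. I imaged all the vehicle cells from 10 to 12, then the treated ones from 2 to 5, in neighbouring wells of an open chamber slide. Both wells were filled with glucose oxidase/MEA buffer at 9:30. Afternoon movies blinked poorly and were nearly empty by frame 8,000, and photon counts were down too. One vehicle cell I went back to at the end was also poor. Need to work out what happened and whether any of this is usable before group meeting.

Your imaging buffer almost certainly went off. In an open well, glucose oxidase keeps turning incoming oxygen and glucose into acid. The falling pH leaves less of the thiolate needed for blinking, while the MEA oxidises and oxygen scavenging deteriorates. Your treated cells had been in it for 4.5 to 7.5 hours.

The poor vehicle cell at the end is the strongest evidence, and the matching snapshots argue against paxillin loss. To confirm, plot photons per localisation and localisations per area against acquisition time, then image new cells in both wells with fresh buffer. If blinking doesn't recover, check laser power and TIRF alignment.

Thursday's localisation and DBSCAN comparison isn't usable, because treatment is confounded with buffer age, and normalising or subsampling won't separate them. You can still use the widefield images for adhesion size and number, and the early vehicle movies as examples. At group meeting, show the time plot and say that the nanoscale effect remains untested.

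The slide is probably reusable if it went back into cold PBS, but restain if it sat in spent buffer. Make the buffer just before use with 50 to 100 mM Tris at pH 8, fill the wells completely and seal them. Replace it every hour or two and alternate between conditions.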